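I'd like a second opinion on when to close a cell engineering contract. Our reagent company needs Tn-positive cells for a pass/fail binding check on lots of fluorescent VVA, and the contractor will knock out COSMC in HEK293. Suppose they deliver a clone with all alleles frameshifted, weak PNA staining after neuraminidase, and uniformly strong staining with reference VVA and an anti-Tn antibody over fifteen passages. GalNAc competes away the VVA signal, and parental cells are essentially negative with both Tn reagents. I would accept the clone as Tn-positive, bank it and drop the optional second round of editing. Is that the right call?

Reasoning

The cells only have to give a dependable, Tn-specific VVA signal, so I want to know whether anything else could explain these results. Residual COSMC activity is my first thought, since a frameshift occasionally leaves a working protein. But with every allele disrupted and PNA weak even after neuraminidase, little core 1 can be hiding under sialic acid. A trace would hardly matter for a pass/fail check.

Could the clone be brighter than its parent for an unrelated reason, such as larger or stickier cells picked up during cloning? That wouldn't plausibly turn an essentially negative line strongly positive, and GalNAc competition shows that binding goes through the lectin's sugar site. VVA can recognise other terminal GalNAc structures, but agreement with the antibody, the genotype and the PNA result makes Tn by far the likeliest ligand.

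Some Tn could be capped as sialyl-Tn or extended into core 3, though the strong staining shows that plenty remains exposed. A mixed or drifting population would be more troublesome, because a change in the cells could pass for a bad reagent lot. Uniform staining over fifteen passages makes that risk small, and banking allows the work to stay within the tested range.

That leaves a second round of editing with nothing useful to fix. There is no intact allele to target, and recloning would mean qualifying a new line all over again. If the contractor delivers these results, I'm confident that the right call is to accept the clone as Tn-positive, bank it and drop the second round.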